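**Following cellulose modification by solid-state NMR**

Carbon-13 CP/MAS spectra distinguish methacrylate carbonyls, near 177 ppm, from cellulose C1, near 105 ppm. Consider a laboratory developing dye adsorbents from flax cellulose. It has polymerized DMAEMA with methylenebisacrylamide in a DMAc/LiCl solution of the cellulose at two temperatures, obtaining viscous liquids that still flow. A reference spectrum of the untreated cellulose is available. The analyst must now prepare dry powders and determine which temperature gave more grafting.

The decisive step comes before the powder exists. Such liquids can carry abundant crosslinked PDMAEMA microgel, with particles around 30 µm wide. Ordinary precipitation locks these inside the cellulose, where no extraction will dissolve them. NMR counts their carbonyls just as infrared spectroscopy does, so they may supply most of the supposed graft signal. While the cellulose is dissolved, however, they are coarse enough to remove mechanically.

Begin by checking turbidity and viewing a drop under dark-field illumination. Retain some whole mixture. Bring 20 mL of the remainder to 100 mL with water-free DMAc/LiCl (about 6.6 wt% salt), and centrifuge for 10 minutes at about 1,450 × g. Keep the sediment and run the liquid through a 10–16 µm glass frit. Any surviving particles call for greater dilution and a longer spin.

Regenerate the clear filtrate in about a litre of deionized water. Steep the product for some five days, replacing the water at two-day intervals, and treat the sediment and whole mixture likewise. Vacuum-dry each to constant weight.

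Acquire all spectra with identical settings and calculate the index as carbonyl area divided by C1 area. Compare temperatures using the filtrate products, and state the microgel masses separately. The whole mixture's index shows how large the error would have been. Measure this yourself, because its size is not established for NMR. A C1 signal in the sediment warns that cellulose has precipitated or crosslinked, so the filtrate may not represent the batch.

The index is relative, and conversion to mass percentages needs known blends. Fine gel and entangled chains may still contribute, so it does not demonstrate bonding. One untested safeguard is to carry a mixture of cellulose solution and separately made crosslinked polymer through every step. Fully gelled batches and undissolved cellulose cannot be separated this way.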